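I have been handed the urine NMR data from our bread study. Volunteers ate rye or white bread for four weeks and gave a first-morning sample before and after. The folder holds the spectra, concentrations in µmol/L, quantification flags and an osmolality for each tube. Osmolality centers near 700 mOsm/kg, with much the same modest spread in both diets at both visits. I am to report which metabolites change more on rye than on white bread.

My default is to divide by osmolality, and its weakness is that it treats every number as though it dilutes with the urine. A background signal or a filled-in constant does not. If one visit's urine were three times as dilute as the other's, such a value would come out tripled, and if only one diet made people drink more, I would be reporting a false diet effect.

In that case I would first have to establish that each metabolite was quantifiable in the weakest urine, plot its raw concentration against osmolality on log axes, and keep anything unreliable or flat out of the normalized table.

But that artifact needs dilution to differ between the things I am comparing. Here osmolality has the same center and spread in all four combinations of diet and visit. Dividing a flat signal could add some scatter, but it would not push one group away from another. Ordinary normalization is right for these data, so I will go ahead.

1. I will do my usual review of peak fits and flags. Occasional measured values below the quantification limit stay in with their flags, and true nondetects count as censored.

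2. I will divide each concentration in µmol/L by that tube's osmolality in mOsm/kg, which gives approximately µmol/mOsm.

3. I will take logarithms and fit each metabolite with diet, visit and their interaction, plus a random intercept for each volunteer. The interaction answers the question I was asked.

4. I will look over the residuals, control the false discovery rate across metabolites, and convert the estimates back to ratios of fold changes with confidence intervals.

5. I will tabulate osmolality by diet and visit so that readers can see it was comparable.

Since these are spot samples, I will describe the findings as changes relative to total urinary solutes and make no claim about daily excretion.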